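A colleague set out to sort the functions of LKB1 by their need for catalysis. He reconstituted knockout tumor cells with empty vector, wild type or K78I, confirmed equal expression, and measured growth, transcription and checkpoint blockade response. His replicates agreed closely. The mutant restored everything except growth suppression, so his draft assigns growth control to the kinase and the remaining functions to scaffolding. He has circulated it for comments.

K78I is a partly active enzyme, with reportedly around 10% of wild-type activity. Functions that need little phosphorylation can therefore recover fully while a more demanding one stays at the knockout level. Equal expression and close replicates cannot distinguish this from scaffolding.

The essential revision is a matched D194A line. This allele lacks the magnesium-binding aspartate, is inactive, and gives knockout-like transcription. He should verify its localization and partner binding, then measure substrate phosphorylation in all lines, using lysate dilutions to establish sensitivity below a tenth of normal.

For every phenotype, he should compute (mutant − vector)/(wild type − vector). A scaffolding claim requires rescue by D194A as well. Rescue confined to K78I points to a low activity requirement, and failure of both points to a higher one. Anti-PD-1 response deserves its own test, because the evidence there is less direct.

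Without new experiments, the draft should call K78I hypomorphic, describe the results as consistent with different activity thresholds, and state that settling the scaffolding question requires an inactive allele.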